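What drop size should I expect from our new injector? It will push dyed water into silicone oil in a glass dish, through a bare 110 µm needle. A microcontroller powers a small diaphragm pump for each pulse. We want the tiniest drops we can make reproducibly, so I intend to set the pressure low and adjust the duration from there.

Notice that each pulse has to build its own pressure, and that output begins only above a threshold. In such systems, a slow approach can make the starting moment uncertain. Brief commands then give hit-or-miss results, and the shortest reliable command is a long one.

Here the meniscus holds the water back while the motor spins up and fills the tubing. This is the likely reason, though an untested one, that low settings bottom out around 45–50 nL. You could easily mistake that for the needle's limit.

You can expect roughly half that volume by using maximum pressure and pulses no longer than 10 ms. Keep the needle bare, hold the pressure fixed, and step down from 10 ms in 1–2 ms decrements. Photograph several drops beside a scale at each step, calculating V = πd³/6. Keep the shortest stable pulse, which on a similar rig should give about 25 nL with 15% scatter.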